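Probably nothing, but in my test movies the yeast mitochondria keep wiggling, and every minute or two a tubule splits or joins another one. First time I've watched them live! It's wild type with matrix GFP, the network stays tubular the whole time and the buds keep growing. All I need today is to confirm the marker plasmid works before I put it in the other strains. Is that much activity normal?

Yes, that is just what healthy yeast mitochondria do. The tubules move constantly, and a split or a join every minute or two is normal for wild type. Fission and fusion roughly balance, which is why the network keeps rearranging while staying tubular. Your growing buds also suggest that the cells are tolerating the imaging.

The plasmid has passed today's test. GFP in a tubular network shows that the marker is expressed and reaching mitochondria, so go ahead and transform the other strains. A standard lithium acetate transformation with about 100 to 500 ng of plasmid should give plenty of colonies after two to three days at 30 °C, or longer at a permissive temperature for any temperature-sensitive strains. Include a control without DNA, and check that each strain is compatible with the selection marker.

Pick two or three transformants per strain and keep them under selection. Image them in log phase, around OD600 0.4 to 0.8, in synthetic medium, which has less background fluorescence than YPD. Some variation in brightness between cells is expected with a plasmid because copy number varies. If any strains are ade2, extra adenine helps suppress their fluorescent vacuolar pigment.

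Save today's movie and settings as your wild-type reference, and use the same carbon source for the comparisons, since networks are larger and more branched on glycerol than on glucose. Make a fresh slide every ten minutes or so if you are using a plain coverslip, because cells left there too long can fragment their mitochondria. Enjoy watching them!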